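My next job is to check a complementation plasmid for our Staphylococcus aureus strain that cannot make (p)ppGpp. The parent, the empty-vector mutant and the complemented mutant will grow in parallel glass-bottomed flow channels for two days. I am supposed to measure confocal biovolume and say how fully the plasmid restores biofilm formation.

A biovolume figure comes from adding up fluorescent voxels, whether the cells in them are anchored, settled or passing through. After three days in plastic channels and a flush, such mutants of some S. aureus strains leave only residual aggregates. I can't assume that for two days on glass, where I might even get an attached monolayer. But loose cells could pass for rescue, and a hard rinse could erase weak attachment.

First I'll confirm that the mutant grows in liquid culture in this medium. On imaging day I'll stain with SYTO 9 and propidium iodide at 1:5 to see filaments and dead cells, remembering that red cells can still be bound.

The essential part is following marked fields in all three strains. Each gets a short movie and a stack at growth flow, one common flush that is much faster but spares the parent's structures, and a second stack. I'll log the rate and duration.

I'll divide mutant and complemented biovolumes by the parent's at each stage, giving both sets if either ratio falls. I'll sign off on full rescue only if the complemented strain resembles the parent both times.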